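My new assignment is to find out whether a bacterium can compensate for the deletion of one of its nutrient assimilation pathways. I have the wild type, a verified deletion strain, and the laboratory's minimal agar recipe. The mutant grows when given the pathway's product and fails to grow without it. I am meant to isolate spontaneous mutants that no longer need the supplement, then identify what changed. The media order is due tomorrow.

Simply leaving out the supplement assumes that a makeshift route can live on the substrate level that satisfies the native one. It may need several times more. I could get bare plates, multiply some mutation frequencies, and wrongly declare an accessible bypass out of reach.

So substrate concentration belongs in my very first experiment. I will order plates at the standard level, at about twice and five times that level, and at the most the wild type tolerates, omitting anything toxic. I will add an osmotically matched control. I will spread roughly 10⁷ washed cells per plate and watch for eight days or longer, saving late colonies as well as early ones. If none appear, any remaining room to increase substrate comes before larger populations or serial passage.

Afterwards I will sequence the isolates, check coverage for amplifications, and rebuild the mutations separately and together to measure growth across concentrations. Reselecting with the candidate route deleted will test whether it is required. There may be no capable enzyme at all, but a negative report must list the concentrations I tried.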